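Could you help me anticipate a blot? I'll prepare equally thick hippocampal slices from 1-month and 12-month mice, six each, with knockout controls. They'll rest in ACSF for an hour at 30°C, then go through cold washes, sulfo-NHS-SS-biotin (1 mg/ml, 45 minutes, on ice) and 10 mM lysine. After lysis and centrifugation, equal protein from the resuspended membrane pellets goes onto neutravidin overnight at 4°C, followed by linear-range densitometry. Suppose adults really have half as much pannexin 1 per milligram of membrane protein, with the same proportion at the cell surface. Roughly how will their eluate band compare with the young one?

I start from the fact that surface biotinylation was developed on cultured and suspended cells. It relies on the reagent reaching the cell surfaces and on intact membranes keeping it out of the cytoplasm. A slice meets both conditions imperfectly, so I need to ask whether it meets them differently at these two ages.

My first thought is that adult tissue might admit less reagent, exaggerating the drop. To turn a half into a quarter, though, adult labelling would have to be only half as efficient. The major developmental shrinkage of the extracellular space is largely over by one month, the slices are equally thick, and this small, water-soluble reagent has 45 minutes to diffuse. Labelling may favour the outer layers, but it should do so similarly in both groups. Nor do I see why overnight capture from equal protein should differ much with age, provided the pellets are solubilised alike and the beads are in excess.

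Next I wonder about damaged cells at the cut faces. Older slices often tolerate cutting less well, and leaky cells allow intracellular pannexin 1 to be labelled, which would lift the adult band. The knockouts establish band identity but would not reveal this. Still, erasing the difference would require extra intracellular labelling as large as the whole adult surface signal. Both groups have cut faces and an hour of recovery, so I think that is unlikely in reasonably healthy slices. Probing the eluates for an ER protein such as calnexin would check it.

I therefore expect the adult eluate band to be roughly half as intense as the young one, with the specific band absent from the knockouts. The adult input band should also be about half, leaving the eluate-to-input ratio about the same at both ages.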